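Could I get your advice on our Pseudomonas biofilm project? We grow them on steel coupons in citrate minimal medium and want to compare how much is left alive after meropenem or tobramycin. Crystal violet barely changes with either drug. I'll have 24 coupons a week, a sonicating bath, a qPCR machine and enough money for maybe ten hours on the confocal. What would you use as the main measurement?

I'd use viable counts, reported as log10 CFU per square centimetre. Crystal violet stains matrix and dead cells too, so it can stay flat despite substantial killing.

1. Split each week's coupons into four pretreatment, four untreated, and four for each drug at each of two concentrations, say 10 and 100 times the MIC in your medium. Treat for 24 hours in fresh medium.
2. Rinse gently in saline to remove drug and loose cells, then transfer each coupon to 10 mL of saline.
3. Vortex for 30 seconds, sonicate for five minutes and vortex again. Check once that this doesn't kill a planktonic suspension, and stain a processed coupon to confirm removal.
4. Plate tenfold dilutions and count at 24 and 48 hours, since survivors can grow slowly. If counts are very low, filter the remaining suspension and plate the membrane.
5. Calculate log reductions against the pretreatment coupons, which separates killing from growth inhibition. Repeat over three weeks, treating each week as one replicate.

Rich agar can miss beta-lactam survivors from minimal medium, which could flatter meropenem. This may not apply to Pseudomonas biofilms, so check once per treatment against a most probable number count, scoring growth in replicate tenfold dilutions in drug-free citrate medium. Keep to plates if the two roughly agree, and otherwise use the liquid counts.

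Spend the confocal hours on a few live/dead stained coupons from a fourth run, to see structure and where the damage lies. Meropenem can produce fragile filaments and rounded cells, so images and counts may disagree. I'd skip qPCR, because dead cells and extracellular DNA also amplify, and propidium monoazide only partly corrects that.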